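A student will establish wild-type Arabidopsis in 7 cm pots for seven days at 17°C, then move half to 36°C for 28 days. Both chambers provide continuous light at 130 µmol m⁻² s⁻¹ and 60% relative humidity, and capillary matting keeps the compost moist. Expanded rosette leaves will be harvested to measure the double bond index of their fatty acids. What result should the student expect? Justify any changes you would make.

Model answer: The obvious concern is that the lipids will not have time to acclimate, but 28 days comfortably exceeds the nine or so that the slower changes need.

More important is that a relative quantity is held constant while its reference moves. Relative humidity is a percentage of saturation, and saturation rises steeply with temperature. Equal percentages therefore conceal unequal evaporation, and a wet object can dry out even while connected to a reservoir.

Here the vapor pressure deficit is about 0.8 kPa in the cool chamber and 2.4 kPa in the hot one. Uptake from the moist compost will probably lag behind loss from the leaves. The student should expect stalled or possibly dead plants, with little to harvest, and might wrongly decide that wild type cannot grow at 36°C.

It can grow there for about a month, provided that humidity is at least 80%, the working minimum for prolonged growth above about 32°C. The student should pilot this value, since the evidence for it is thin, and log humidity at plant height with the chamber hot. If it falls short, a humidifier or vented covers should be added and the temperature rechecked. About 85% would closely match the controls' deficit. With humidity maintained throughout, the plants should keep making leaves, and the index should be near 1.5, against 2.4 at 17°C.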